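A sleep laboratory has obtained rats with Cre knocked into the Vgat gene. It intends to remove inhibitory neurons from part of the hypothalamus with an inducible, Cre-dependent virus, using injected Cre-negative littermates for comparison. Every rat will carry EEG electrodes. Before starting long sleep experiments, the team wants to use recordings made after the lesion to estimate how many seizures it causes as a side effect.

Each recorded count reflects an animal's inherited susceptibility, its surgery and any lesion. Because Cre determines which rats are lesioned, genotype and lesion always occur together, and no analysis can split them.

That matters at this gene. Heterozygous Vgat-FlpO mice can seize after injection and implantation alone, at rates like those weeks after interneuron ablation. The evidence is narrow and may not transfer to rats, so the background needs measuring.

It follows that the lesion must vary while genotype stays fixed. Randomize identically operated carriers to induction or vehicle, and include reporter-only carriers given the inducer. After two weeks of recovery, record continuous video-EEG before inducing anything.

Independent seizures arriving at r per day leave T days empty with probability exp(−rT). Reducing that to 5% requires about 3/r days, or thirty days at 0.1 daily. Record at least a week, and longer if seizures cluster.

Continue for at least four weeks after induction. Each week, subtract the control carriers' mean change in frequency from the lesioned carriers' mean change. This difference estimates the side effect.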